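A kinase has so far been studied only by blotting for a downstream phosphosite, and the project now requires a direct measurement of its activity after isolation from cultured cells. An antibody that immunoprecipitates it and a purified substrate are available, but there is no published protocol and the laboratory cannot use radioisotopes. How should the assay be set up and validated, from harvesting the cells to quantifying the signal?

Use an immunoprecipitation kinase assay with unlabelled ATP, read by quantitative phosphospecific blotting. The existing antibody will serve if the kinase directly phosphorylates that site on the purified substrate.

Harvest stimulated and control cells by rinsing in cold PBS and lysing in 50 mM Tris pH 7.5, 150 mM NaCl, 1% Triton X-100 and 1 mM EGTA, with protease and phosphatase inhibitors. Try 0.3% CHAPS instead if activity depends on a fragile complex. Clear at 16,000 g for 10 minutes. Incubate 0.5 to 1 mg of fresh lysate with 1 to 4 µg antibody for two hours at 4°C, then with 20 µl protein A/G slurry for another hour. Wash three times in lysis buffer and twice in kinase buffer (25 mM HEPES pH 7.5, 10 mM MgCl2, 1 mM DTT and 10 mM beta-glycerophosphate).

Drain the beads and add 30 µl kinase buffer containing 1 µg substrate and 200 µM ATP. Shake at 30°C for 20 minutes, then stop with SDS sample buffer. Blot for phosphosubstrate, total substrate and kinase, ideally with fluorescent detection. A light-chain-specific secondary helps if anything runs near 50 kDa.

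Validate with control IgG, no ATP, no substrate and substrate alone, plus recombinant kinase if available. The strongest evidence against a co-purifying kinase is loss of signal with a kinase-dead mutant, supported by knockout cells or a selective inhibitor added to the reaction. If captured kinase is inactive, try another antibody, a tagged version or a different detergent. Triton suits many kinases but can leave LRRK1, for example, weakly active despite good recovery. To check yours, compare it with 0.3% CHAPS in both lysis and washes.

Run a 5 to 60 minute time course and a lysate titration, and choose conditions where both are linear. Subtract the IgG background, normalise to recovered kinase and compare at least three biological replicates.

Without a suitable phosphoantibody, use Phos-tag gels, or ATP-gamma-S followed by alkylation and a thiophosphate ester antibody. ADP-Glo suits larger sample numbers, but also detects contaminating ATPases.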